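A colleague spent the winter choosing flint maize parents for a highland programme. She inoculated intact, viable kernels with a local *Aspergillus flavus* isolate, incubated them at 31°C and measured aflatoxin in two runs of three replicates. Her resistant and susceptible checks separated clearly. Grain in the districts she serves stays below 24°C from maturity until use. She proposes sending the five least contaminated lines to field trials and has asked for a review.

Start by comparing the assay temperature with what the grain will experience. Where harvests or stores are hot, parents need another screen near 35°C, because resistance seen at 31°C can disappear there while the fungus goes on making plenty of toxin. Her grain stays below 24°C, so the heat behind that failure is absent, and an extra screen would add little to this decision.

Her replication is adequate and her checks behaved properly. She should advance the five lines as proposed, letting the field trials establish how they perform before harvest.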